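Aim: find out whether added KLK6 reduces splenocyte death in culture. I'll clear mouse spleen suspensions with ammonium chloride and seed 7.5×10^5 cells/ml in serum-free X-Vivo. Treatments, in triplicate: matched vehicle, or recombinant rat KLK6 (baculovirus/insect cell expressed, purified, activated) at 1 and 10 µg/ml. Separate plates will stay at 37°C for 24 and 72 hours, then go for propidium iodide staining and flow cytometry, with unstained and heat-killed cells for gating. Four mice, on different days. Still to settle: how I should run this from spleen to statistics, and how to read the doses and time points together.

A false survival effect with clean controls could come from something present only in the protein stock. Matched vehicle covers buffer components, but not insect cell material, baculovirus or endotoxin, which can stimulate splenocytes. However, this protein is purified and was not made in bacteria. At 10 µg/ml, even 1% impurity amounts to roughly 100 ng/ml, mostly ordinary host protein. A substantial effect would require a potent stimulant to survive purification, which is possible but not the likeliest reading. The lot's purity and endotoxin specifications are a proportionate check.

Another blind spot is that dead cells fragment and disappear from the denominator. This should be modest at 24 hours but could matter by 72. Harvesting whole wells and adding counting beads shows whether a lower dead percentage really means more surviving cells.

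The design can go ahead. Dissociate each spleen gently, keep ammonium chloride lysis brief and consistent, wash, and record starting viability. Seed all conditions from the same suspension with equal vehicle volumes, avoiding edge wells. At each harvest, collect everything, add propidium iodide at a fixed interval before acquisition, and record about 20,000 singlets. Set the threshold with the unstained and heat-killed cells, and keep shrunken cells within the scatter gate.

Average the triplicates so that n is four mice. Fit dose, time and their interaction with mouse as a blocking factor, and report each dose's paired difference from same-time vehicle with Dunnett-adjusted intervals. Lower death at both times, especially if greater at 10 µg/ml, supports sustained, dose-dependent protection. Similar benefit at both doses suggests a plateau. Benefit only at 24 hours suggests delayed death or fading enzyme activity, while benefit only at 72 hours suggests slower protection, provided live counts agree. Inactivated KLK6 would be the follow-up for asking whether protection requires proteolysis.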